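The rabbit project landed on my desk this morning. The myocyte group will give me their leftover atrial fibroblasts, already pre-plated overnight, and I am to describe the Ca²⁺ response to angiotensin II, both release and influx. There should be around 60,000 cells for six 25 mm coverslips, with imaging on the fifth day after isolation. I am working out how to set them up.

Spreading them gives only 20 cells/mm². Sparse mouse cardiac fibroblasts turn myofibroblast-like by day five, with weaker release and sometimes no detectable influx, so I want over 300 cells/mm² locally. I will seed 10,000 cells in a 10 µL bead, under 6 mm wide, on dry glass, keep it humidified for one to two hours, then gently top up with medium. I will image the patch's interior. The mouse evidence is slim and rabbits may differ, so I will also check responses and α-smooth muscle actin on evenly spread coverslips.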